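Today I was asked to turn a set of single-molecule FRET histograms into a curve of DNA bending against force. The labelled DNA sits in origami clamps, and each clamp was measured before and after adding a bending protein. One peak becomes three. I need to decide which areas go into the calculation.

I am missing a sample: this DNA with protein but no origami, measured identically. The middle peak might require protein and carrier together, which the "before" measurements cannot reveal.

If the free duplex lacks it, while clamps retain it across sequences, proteins and forces down to zero, I will model it as background. I will fix its Gaussian area from well-resolved normalised histograms and use only bent/(bent + unbent), checking sensitivity to that choice. Including background as bending would flatten my curve. Should it appear on the duplex or follow force, I will free the area and investigate.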